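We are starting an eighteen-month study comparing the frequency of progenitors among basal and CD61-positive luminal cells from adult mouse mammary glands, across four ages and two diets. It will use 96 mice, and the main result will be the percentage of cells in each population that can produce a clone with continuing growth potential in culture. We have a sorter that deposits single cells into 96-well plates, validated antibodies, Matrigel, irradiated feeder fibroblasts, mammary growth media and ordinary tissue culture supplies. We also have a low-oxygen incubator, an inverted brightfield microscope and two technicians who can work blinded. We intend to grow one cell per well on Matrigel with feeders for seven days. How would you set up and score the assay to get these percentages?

The obvious score is the percentage of wells containing a visible structure on day seven. The stated endpoint, however, is continuing growth potential, so the question is whether appearance can stand in for it.

A visible structure could consist of cells that have exhausted their divisions. Replating the visible structures would remove that error, but would leave the opposite one untouched. A small, flat or dispersed clone could be unrecognisable in brightfield among fibroblasts in Matrigel and still contain cells capable of extensive growth. Basal and luminal cells are known to form differently shaped colonies, and age or diet could change early growth rate. Missed clones could therefore create the very differences being sought. Blinding would not help, since both technicians would overlook the same wells.

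Other concerns are weaker. Irradiated feeders should not form expanding epithelial colonies, and single-cell deposition largely settles clonality. Occasional empty wells should lower all estimates similarly under common sorter settings. Drift over eighteen months is handled by the ordinary mixing of ages and diets across sorting days.

That leaves a need for a functional test applied regardless of appearance. Its cost is considerable but manageable. Forty-eight wells per population per mouse gives 9,216 cultures, or about 120 a week. Sampling error per mouse would be at most about seven percentage points, with twelve mice in each group. That suits moderate differences, although very rare progenitors would require more wells.

The plan is to sort single cells onto Matrigel with feeders, culture them for seven days in low oxygen, and record visible structures as a secondary observation. Every well, including those that look empty, is then dissociated and its entire contents replated separately on fresh feeders for about another week. Blinded technicians score a well as positive if it yields at least one epithelial colony above a size fixed beforehand. How many clones microscopy would miss is uncertain, but discarded wells could never reveal it. The reported percentage is positive secondary cultures divided by all wells originally seeded, calculated for each mouse and population.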